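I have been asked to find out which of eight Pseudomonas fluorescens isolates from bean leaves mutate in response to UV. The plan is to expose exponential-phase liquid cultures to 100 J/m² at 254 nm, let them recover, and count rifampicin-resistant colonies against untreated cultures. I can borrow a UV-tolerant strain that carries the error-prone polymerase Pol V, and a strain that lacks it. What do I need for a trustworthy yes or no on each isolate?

I need a second dose. In growing P. fluorescens, 100 J/m² understates mutagenesis and can hide it completely. An apparently inert isolate can rise severalfold to tens of times at 5 J/m². My tolerant control will respond at the high dose regardless, so it cannot alert me. One suspicion is that too few mutants survive to be counted, though I could also believe that badly damaged survivors mutate less.

With only eight isolates, I may as well run both doses from the start.

First I'll grow three independent cultures of each isolate and both controls at 30°C, in M9 with glucose and casamino acids, to an OD580 of 0.6 to 0.8. I'll split each across 0, 5 and 100 J/m², exposing 11 ml portions in 100-mm Petri dishes, and plate dilutions immediately for survival.

Next I'll regrow 1.6 ml aliquots overnight at 180 rpm. From each I'll plate dilutions for viable counts and spread 500 μl on LB agar with 100 μg/ml rifampicin, dropping to 100 μl if colonies crowd. I'll count the resistant colonies after 72 hours.

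Mutant frequency is resistant cells per milliliter divided by viable cells per milliliter. Induction is that frequency divided by the one for the same culture's untreated portion.

If an isolate stays flat at both doses while the controls work, I'll widen the range, since 5 J/m² is only my first try at a suitable dose. For those that respond at the low dose, my bet is on Pol V or the other error-prone polymerase, ImuC, but I'd want a gene search, deletion and complementation before naming either.

A clear rise at either dose will count as yes, and no isolate gets a no on the strength of 100 J/m² alone.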